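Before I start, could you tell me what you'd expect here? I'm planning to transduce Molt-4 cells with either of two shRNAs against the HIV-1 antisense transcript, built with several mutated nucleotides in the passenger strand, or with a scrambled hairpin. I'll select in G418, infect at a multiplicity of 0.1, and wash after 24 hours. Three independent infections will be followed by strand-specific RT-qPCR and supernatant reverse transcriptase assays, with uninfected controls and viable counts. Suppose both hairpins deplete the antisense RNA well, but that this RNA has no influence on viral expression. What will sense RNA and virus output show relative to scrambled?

If the antisense RNA has no influence on viral expression, removing it should change nothing, so I need to ask whether the hairpins could affect the virus another way. Their guide strands have the viral sense sequence and cannot pair with sense RNA at that site. Their passenger strands could, and if loaded into Argonaute they might lower virus output, making the antisense RNA look like an activator.

That would require both substantial passenger loading and effective pairing. The several mutations work against this, since multiple mismatches generally cripple cleavage. Some seed-mediated repression could survive, but I would expect it to be weak and unlikely to match between two different hairpins.

I also wonder about unrelated effects on cell growth, which a spreading infection could amplify. The scrambled cells share the transduction and G418 selection, though, and the viable counts would expose a difference large enough to matter.

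I therefore expect sense RNA and supernatant reverse transcriptase activity to be essentially the same as scrambled for both hairpins, with ratios near one and overlapping time courses as the infection spreads. Only the antisense RNA should fall, and the uninfected controls should stay at background.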